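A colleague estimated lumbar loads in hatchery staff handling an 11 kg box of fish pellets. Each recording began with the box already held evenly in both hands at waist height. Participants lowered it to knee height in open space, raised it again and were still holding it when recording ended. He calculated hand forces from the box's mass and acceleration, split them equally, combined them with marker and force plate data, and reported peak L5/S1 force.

Weight passes gradually between a supporting surface and the hands. When handling starts or ends on a surface, mass-based forces can therefore exaggerate spinal peaks in the outer quarters by up to about 25% and pull them towards pickup or placement.

Here the hands bore the entire box throughout every recording, so there was no transfer to misrepresent. His calculation is appropriate, and he can report the peaks as planned. Agreement varies between laboratories, so the routine check still applies: the largest vertical pelvis residual should be below 5% of peak net external force.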